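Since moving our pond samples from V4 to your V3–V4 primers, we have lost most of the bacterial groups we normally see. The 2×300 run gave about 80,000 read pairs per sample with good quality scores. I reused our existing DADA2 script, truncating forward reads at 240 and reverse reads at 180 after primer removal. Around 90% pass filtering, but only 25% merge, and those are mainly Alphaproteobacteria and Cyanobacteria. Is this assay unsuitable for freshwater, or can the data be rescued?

The data can almost certainly be rescued, because your truncation is removing the overlap. Reads of 240 and 180 bases, with DADA2's minimum overlap of 12, can only span 408 bases. After primer removal, V3–V4 amplicons fall mainly around 400 to 405 bases and 420 to 430. Alphaproteobacteria and Cyanobacteria are in the shorter group, which explains why they survived.

Rerun from the primer-trimmed reads with truncLen=c(270,210), adjusting to the quality profiles while keeping the sum at 450 or more. If too many fail filtering, relax maxEE to c(2,4). Relearn the error rates, and check the script for leftover V4 settings, especially any length filter or region-specific classifier.

Try three or four samples first. Merging should rise to roughly 80% or more, with Bacteroidota and Gammaproteobacteria returning. If it stays low, run mergePairs with returnRejects=TRUE to see whether overlaps are too short or contain mismatches. Heavy losses at the chimera step usually mean leftover primer. As a fallback, the forward reads alone will give a usable profile with somewhat lower resolution.

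Remove chloroplast sequences before plotting, since SILVA places them within Cyanobacteria, and expect some differences from your V4 results because the primers have different biases.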